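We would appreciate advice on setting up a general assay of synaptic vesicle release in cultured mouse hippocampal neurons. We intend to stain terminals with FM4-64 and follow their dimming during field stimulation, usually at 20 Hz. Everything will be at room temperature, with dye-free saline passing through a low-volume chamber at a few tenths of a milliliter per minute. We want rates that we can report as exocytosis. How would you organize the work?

What catches my eye is that saline flow is your only means of removing released dye during a fast train. It may not keep up. In this kind of preparation, FM4-64 dims more quickly with the dye scavenger Captisol in the bath, and FM2-10 then has no advantage, although it detaches from membranes far more easily. The likely explanation is that unscavenged FM4-64 stays on fused membrane or gets retrieved with it. I can't give you a size for the effect, because the comparison is only qualitative, and labs have had mixed results. Your first experiment should settle it for your equipment.

First, make two batches of saline, one plain and one with 1 mM Captisol. Whenever you use Captisol, run it through the wash and the whole destaining period. If you only have Advasep-7, begin at 1 mM and judge it by the same test. It is usable, though it hasn't been shown to be interchangeable.

Second, stain sister coverslips with either 15 μM FM4-64 or 100 μM FM2-10, and set up a suitable filter set for each.

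Third, destain each dye in each saline, rotating through the four combinations within a session. Use your real stimulation frequency and temperature, and repeat the test if you later change those or the flow, since the answer may not carry over.

Fourth, express each trace as the fraction of dye lost per unit time, and act on the pattern.

- If FM2-10 outruns FM4-64 even with scavenger, improve clearance before you call the decay exocytosis.
- If scavenger makes both faster, it could be stimulating release, even if the dyes match. Test that with an independent readout such as pHluorin.
- If the four are indistinguishable, your perfusion is sufficient and you can leave scavenger out.
- If FM2-10 holds steady and FM4-64 climbs to meet it, make scavenger part of every destaining run.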